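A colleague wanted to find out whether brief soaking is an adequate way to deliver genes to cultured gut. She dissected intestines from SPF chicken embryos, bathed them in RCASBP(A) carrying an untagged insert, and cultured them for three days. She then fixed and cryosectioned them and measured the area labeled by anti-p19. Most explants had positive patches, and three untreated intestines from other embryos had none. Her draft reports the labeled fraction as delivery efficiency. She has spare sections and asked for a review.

The labeled fraction may overstate delivery. Almost all chickens inherit proviruses, some of which make Gag without releasing virus, regardless of SPF status. This expression differs among embryos of one flock and can look just like foci of infection. Each explant brings its donor's pattern into culture, so three blank intestines cannot vouch for the others. Adding p27 would not help, because it accompanies p19. The evidence comes from a small amount of work on White Leghorn heads, and the frequency in gut is unknown.

The essential revision is to measure envelope, since her vector is subgroup A and the inherited loci are E.

1. She should obtain subgroup A-specific chicken antiserum and titrate it from 1:5000 on known infected and untreated tissue. Support for this serum is unpublished, so the local test matters.
2. She should stain about every fifth section of additional untreated intestines for Gag. The chance of missing expression is (1−p)^n for prevalence p and n donors. If a third were positive, three donors would miss it about 30% of the time and eight about 4%. Any Gag-positive untreated tissue is her best specificity control and should lack envelope signal.
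3. She should incubate the spare paraformaldehyde-fixed sections with antiserum overnight at 4°C and detect with fluorescent anti-chicken IgY. A secondary-only slide will reveal binding to the tissue's own IgY.
4. If the serum is unobtainable or unsatisfactory, she should hybridize a probe to the subgroup-specific regions of gp85, using the same tissue controls.
5. She should recalculate efficiency as envelope-positive area divided by total tissue area for each explant, leaving patches with Gag alone out of the infected area.
6. She should test for the insert's expression separately, because envelope establishes only infection.

Future constructs could carry an epitope tag or fluorescent reporter, provided the insert stays below about 2.5 kb. Any egg screening needs repeating periodically as the supplier replaces its flocks.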